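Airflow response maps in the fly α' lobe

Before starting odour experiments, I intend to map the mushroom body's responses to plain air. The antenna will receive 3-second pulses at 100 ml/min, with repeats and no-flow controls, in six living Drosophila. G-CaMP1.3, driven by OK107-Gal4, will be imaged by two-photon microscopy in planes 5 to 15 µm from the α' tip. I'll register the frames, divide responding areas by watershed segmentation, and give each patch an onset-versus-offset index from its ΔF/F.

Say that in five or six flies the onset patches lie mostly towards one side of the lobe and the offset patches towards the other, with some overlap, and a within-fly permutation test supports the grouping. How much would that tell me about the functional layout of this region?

It would be good evidence that this part of the α' tip has a coarse, reproducible functional layout, with responses to the start and end of airflow concentrated in different, partly overlapping zones.

You might wonder whether the driver could draw that pattern by labelling offset-responsive cells on just one side. That would require it to miss many differently responding axons in particular parts of the lobe. This could happen with a sparse line, but OK107 labels Kenyon cells broadly across all the main classes, including α'/β'. Uneven brightness is also a poor explanation. ΔF/F normalises to each patch's baseline, and your index compares two responses within the same patch, reported by the same sensor. More or less G-CaMP changes how clearly you see a response, but would not turn an onset preference into an offset preference.

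The rest of the design supports the reading. Registration limits movement artefacts, repeats and no-flow controls tie the signals to the stimulus, and the permutation test supports grouping within each fly. Seeing the same arrangement in five or six separate animals is the strongest part.

Each patch pools many axons, and G-CaMP1.3 favours stronger activity, so this is a map of local population responses. You can describe onset and offset responses as partly segregated 5 to 15 µm from the tip at 100 ml/min, and use that map as the air-only baseline for your odour experiments.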